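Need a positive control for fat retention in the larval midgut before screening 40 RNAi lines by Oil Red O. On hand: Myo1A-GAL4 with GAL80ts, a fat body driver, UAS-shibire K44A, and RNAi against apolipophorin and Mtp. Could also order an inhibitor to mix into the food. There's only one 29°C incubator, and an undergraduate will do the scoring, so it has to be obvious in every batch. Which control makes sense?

I'd make apolipophorin RNAi in the fat body the main control. Lipophorin is made in the fat body and carries lipid away from the gut, so losing it gives a strong, sustained accumulation of midgut droplets. Mtp also acts mainly in the fat body, making the gut knockdown a poor bet. Shibire K44A can load the gut within about 6 hours of induction, but the droplets can be largely gone by 24, so it could look negative on an RNAi screen's schedule. It could also damage the epithelium, and an inhibitor adds variation in dose and feeding.

1. Pilot both apolipophorin and Mtp RNAi with the fat body driver, alongside driver crossed to control RNAi.
2. Collect eggs for about four hours and keep roughly 50 larvae per vial. Use the screen's temperature schedule, so everything shares the incubator.
3. If larvae arrest early, raise that cross at 25°C or add GAL80ts and induce for the last two days. If apolipophorin remains too severe, use Mtp.
4. Stain about ten feeding third instar guts per genotype, with both controls in every batch and freshly filtered Oil Red O.

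This control validates staining and scoring, so check gut induction once by crossing your Myo1A stock to UAS-GFP. Give the undergraduate coded slides and reference photographs of the same region scored 0 to 3, and repeat any batch where the positive isn't obvious.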